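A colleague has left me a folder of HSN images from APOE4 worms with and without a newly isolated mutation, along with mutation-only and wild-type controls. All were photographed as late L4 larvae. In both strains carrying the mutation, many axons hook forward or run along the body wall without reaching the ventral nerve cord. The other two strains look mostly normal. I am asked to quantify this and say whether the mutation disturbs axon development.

A hasty verdict of faulty guidance would get the timing wrong if these axons had grown correctly and bent later. That happens in APOE4 adults, where proximal HSN axons are nearly all normal at L4 and kinks and hooks accumulate by day 3. With only adult pictures, I would need younger animals before naming a cause.

But these are L4 larvae. Their axons are already misrouted before adulthood has begun, so adult deterioration cannot explain them. They also carry no hatched offspring to push the neuron around, and none has been lost to bagging. I have no reason to repeat the work with FUdR.

I'll do the ordinary guidance analysis. I'll hide the genotypes, learn the normal routes from a few reference controls, and score one HSN per animal for whether it reaches the ventral cord normally. Then I'll compare misrouted fractions with and without the mutation in each background by chi-squared test, noting soma position in case migration is also affected. If the excess holds, I'll report a developmental pathfinding defect.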